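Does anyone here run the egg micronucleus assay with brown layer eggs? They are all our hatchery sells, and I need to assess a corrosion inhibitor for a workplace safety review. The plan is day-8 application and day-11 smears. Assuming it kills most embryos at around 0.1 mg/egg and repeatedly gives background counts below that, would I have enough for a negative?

No. The deaths would show exposure, but a genotoxin can be strongly toxic on day 8 without raising micronuclei. When that ceiling lies under about 1 mg/egg, which is only a working guide, retest on day 9. The older eggs tolerate higher doses and reveal benzo[a]pyrene and potassium dichromate, which day 8 misses or catches erratically.

That benefit has had little testing, and only in White Leghorns, so check your brown eggs. Split one batch into solvent controls and three benzo[a]pyrene groups. Give the first its day-8 limit on day 8, the second that amount on day 9, and the third ten times as much on day 9. Score coded day-11 slides.

If only the high dose responds, delay alone is insufficient. If both day-9 groups respond and day 8 does not, timing itself matters. If day 9 yields only deaths or nothing, calibrate locally before trusting its negatives.

Then find the highest day-9 inhibitor dose leaving at least 40% viable, apply it once, and hold your verdict until you have scored day-11 blood.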